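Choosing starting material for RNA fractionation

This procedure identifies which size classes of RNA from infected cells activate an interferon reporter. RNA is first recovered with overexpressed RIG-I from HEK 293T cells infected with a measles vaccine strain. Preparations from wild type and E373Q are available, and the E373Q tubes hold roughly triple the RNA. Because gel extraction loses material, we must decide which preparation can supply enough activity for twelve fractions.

1. **Fractionate the wild-type preparation.** Expect E373Q RNA to be essentially inactive. Without ATP hydrolysis, RIG-I apparently stays on abundant host RNA and misses viral ligands. Fractionation cannot recover molecules that were never captured.
2. **Test both preparations before committing them.** Transfect 250 ng per well of a 24-well plate beside a wild-type dilution series. Subtract the signal from infected-cell control pulldowns, using an irrelevant protein and an RNA-binding mutant, since beads also carry some RNA.
3. **Budget by recovered activity.** Multiply the mutant's relative activity per mass by its relative RNA yield per protein. Only a product near one would support the idea that the same ligands are present in extra host RNA. A background reading gives only an upper bound.
4. **Check the cause before recording it.** Competition is an inference. Compare 28S:18S ratios and viral RNA in inputs and pulldowns to distinguish ribosome trapping from weaker infection, and assay a mixture of the preparations to detect inhibition.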